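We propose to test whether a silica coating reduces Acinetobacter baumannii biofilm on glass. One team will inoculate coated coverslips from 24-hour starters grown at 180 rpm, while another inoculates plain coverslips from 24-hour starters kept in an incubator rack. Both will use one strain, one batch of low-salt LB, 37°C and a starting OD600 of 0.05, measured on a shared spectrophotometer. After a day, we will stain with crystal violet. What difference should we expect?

Two teams might ordinarily disagree about inoculum density, but the shared instrument and target OD deal with that. My concern is that the groups lead different lives before the standardised step. A physiological state can outlast its cause, so later uniformity does not make samples equivalent. Cereal breeders find that the same leaf-freezing test predicts winter survival better after weeks of field frost than just after hardening, possibly because frost changes the photosynthetic membranes.

In this proposal, the earlier difference is agitation, and it coincides exactly with the coating. Expect the coated coverslips to carry less biofilm even if the coating does nothing. You could credit an inert surface with protection, or exaggerate a real benefit.

The direction is a known feature of A. baumannii: static starters give much more biofilm on glass at 24 hours than shaken starters diluted to the same OD. Quorum signals building up in still culture are the probable explanation. The size of the gap is uncertain, so you cannot subtract it afterwards.

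Please grow all starters without shaking for about 24 hours, in the same type of vessel and volume. Mix only at harvest, dilute promptly to 0.05, and divide each culture between coated and plain coverslips. Repeat with at least three independent cultures, and calculate the reduction within each.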